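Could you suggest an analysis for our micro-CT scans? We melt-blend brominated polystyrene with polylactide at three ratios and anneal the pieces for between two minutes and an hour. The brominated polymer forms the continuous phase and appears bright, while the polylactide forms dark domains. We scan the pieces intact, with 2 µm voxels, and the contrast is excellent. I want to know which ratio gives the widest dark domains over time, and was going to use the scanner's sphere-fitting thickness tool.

The most important thing is to find out whether the dark domains contain bright droplets, and to count any such droplets as part of the domain. Blends can trap bits of the continuous phase as they coarsen, and your tool stops its spheres at any bright voxel. A central droplet of diameter d reduces the largest sphere in a round domain of diameter D to (D − d)/2. Off-centre droplets cost less. This may happen at just one ratio and change your ranking, and excellent contrast offers no protection.

1. Page through the domain interiors at all ratios, paying most attention to long anneals. If there are no inclusions, use the tool as planned.
2. Correct any intensity gradient through the specimen, then segment. Take phase fractions from this untouched mask.
3. Run 3D connected-component labelling on the bright phase and pick out pieces fully enclosed by dark polymer. Inspect pieces cut by the scan boundary yourself. Avoid 2D hole filling, since a real ligament looks like an island in section.
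4. Make a second mask with the confirmed islands assigned to the dark phase, and log the volume fraction moved.
5. Run the tool on both masks with identical calibration and settings. Say whether you quote mean local thickness, which is volume weighted, or the largest inscribed diameter.
6. Draw wall-to-wall widths by hand, straight across any droplets. The correction is geometrically sensible but not well tested, so this is your validation. Include droplet-free scans to learn how the two methods normally differ. Where droplets cannot be told apart from walls, give manual widths and label them.
7. Check that the biggest domains fit inside the scanned volume. Otherwise, scan more depth or use in-plane widths throughout.

Finally, graph width against annealing time for each ratio. Any gap that closes with the second mask came from inclusions rather than domain width.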